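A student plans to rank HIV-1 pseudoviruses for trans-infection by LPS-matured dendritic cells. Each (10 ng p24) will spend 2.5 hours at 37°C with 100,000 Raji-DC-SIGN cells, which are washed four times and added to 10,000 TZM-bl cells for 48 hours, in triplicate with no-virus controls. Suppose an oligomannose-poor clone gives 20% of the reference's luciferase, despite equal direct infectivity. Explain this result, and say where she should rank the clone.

Each component can be checked for what it selects. The p24 dose approximately matches particle numbers, and equal direct infectivity makes an entry defect or a TZM-bl preference an unlikely explanation. The incubation at 37°C permits some decay and internalization, but decay alone would require the clone to lose five times as much activity as the reference in only 2.5 hours, which is unlikely. The four washes remove free virus and also strip weakly attached particles, so they favour envelopes that bind the carrier cell tightly.

The carrier is therefore the important reagent. Raji-DC-SIGN cells capture HIV mainly through a calcium-dependent lectin that recognizes oligomannose on gp120. An oligomannose-poor clone should bind less well, lose more particles during washing and deliver fewer to the reporter cells. That readily explains a signal of 20%.

LPS, in the cells she wants to model, does more than activate them. Maturation lowers DC-SIGN and strongly induces Siglec-1 (CD169), which becomes the dominant receptor for capture and trans-infection. Siglec-1 recognizes sialylated gangliosides such as GM3 in the viral membrane, largely independently of envelope. Raji-DC-SIGN cells lack this route. Pseudoviruses made in the same producer cells should carry similar gangliosides regardless of their envelope glycans. For the fivefold deficit to carry over, mannose-dependent capture would have to account for at least about 80% of transfer by mature dendritic cells, whereas it is expected to be a minor contributor.

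The result thus shows poor DC-SIGN-mediated transfer, and she should not rank the clone low for LPS-matured dendritic cells on that basis. Given equal infectivity, its likeliest position is close to the reference. She should establish the actual ranking with LPS-matured monocyte-derived dendritic cells, comparing Siglec-1 blockade with DC-SIGN blockade. Raji cells expressing Siglec-1 would be a more suitable cell-line substitute.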